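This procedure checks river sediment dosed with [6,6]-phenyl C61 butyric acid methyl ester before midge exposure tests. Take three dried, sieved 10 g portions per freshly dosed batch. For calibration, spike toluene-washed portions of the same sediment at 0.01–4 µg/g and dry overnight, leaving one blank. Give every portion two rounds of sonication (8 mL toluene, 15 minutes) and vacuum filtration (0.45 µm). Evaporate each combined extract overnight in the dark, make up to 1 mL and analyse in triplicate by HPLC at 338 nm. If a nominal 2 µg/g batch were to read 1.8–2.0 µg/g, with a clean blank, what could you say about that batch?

Let's imagine that the batch was wrongly dosed, yet we read 1.8–2.0 µg/g with a good curve and a clean blank. Where could we have been fooled?

We might first suspect fullerene left on the sediment, the filter or the evaporation vessel. Those losses could be substantial, since 10 g of sediment holds back a fair part of 8 mL of toluene. But our standards are spiked onto sediment, dried and taken through the same steps. If both recover, say, 70%, the loss cancels. We need a difference in recovery to get a wrong answer.

Working further back, we find one step that differs: the calibration sediment was washed with toluene. That removes some oily organic material and could change sorption, although it leaves the minerals and most humic matter. Our batch is also freshly dosed, with little time to become harder to extract. For a true 3 µg/g to read as 1.9, it would have to give up only about two thirds as much of its fullerene as the standards do. That is unlikely with such similar dry material and a good fullerene solvent.

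The washing also means that our blank cannot show native compounds absorbing at 338 nm. Could one disguise an underdose? It would have to coelute with this unusually hydrophobic analyte and happen to supply almost exactly the missing signal. An unwashed, undosed portion would reveal it, but we have little reason to expect that coincidence.

So we can say that the batch contains about 1.9 µg/g of dry, sieved sediment, or 90–100% of nominal, and is suitably dosed for the midge tests. If all three portions fall in that range, mixing is also reasonably even at the 10 g scale. We report this as the starting concentration, with no further recovery correction, because the calibration already includes it.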